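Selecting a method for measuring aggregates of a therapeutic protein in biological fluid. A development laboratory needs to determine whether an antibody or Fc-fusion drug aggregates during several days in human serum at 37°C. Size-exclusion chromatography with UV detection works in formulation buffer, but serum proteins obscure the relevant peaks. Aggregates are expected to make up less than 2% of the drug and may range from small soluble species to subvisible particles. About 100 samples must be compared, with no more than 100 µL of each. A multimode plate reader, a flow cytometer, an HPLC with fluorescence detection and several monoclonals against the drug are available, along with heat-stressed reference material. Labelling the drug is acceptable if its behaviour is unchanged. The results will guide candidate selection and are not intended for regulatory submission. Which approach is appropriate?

Use fluorescently labelled drug, with size-exclusion HPLC for soluble aggregates and flow cytometry for subvisible particles. Both are needed because the column loses the largest species and the cytometer misses small oligomers.

1. Label each candidate with about one to two dyes per molecule and remove free dye. A far-red dye such as Alexa Fluor 647 minimises serum background, provided both instruments can detect it. Confirm that labelled and unlabelled drug give similar SEC-UV profiles before and after mild stress.

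2. Incubate at a relevant concentration, typically 0.1 to 1 mg/mL, in at least 90% serum from one sterile-filtered pool. Sample at days 0, 1, 3 and 7, including serum-only and drug-in-buffer controls. Use 5% CO2 or about 25 mM HEPES, because serum turns alkaline in air.

3. For SEC, dilute 20 µL fivefold, spin briefly and inject 20 µL onto a guarded 300 Å column in phosphate buffer with about 200 mM salt. Record both the high molecular weight percentage and total recovered fluorescence, since precipitation can make a poor candidate look clean.

4. For cytometry, dilute 10 µL of unspun sample about twentyfold in filtered buffer, trigger on fluorescence and count a fixed volume. Check that counts fall proportionally with dilution.

5. Before running the full set, heat-stress labelled drug to match the reference material and spike it into serum containing monomer to give 0.25 to 2% aggregate. This establishes whether sensitivity is adequate.

Rank candidates by the increase from day 0 in each readout. Early SEC peaks can also be complexes with serum proteins, so repeat surprising results in IgG-depleted serum or a second pool.

If labelling changes behaviour, fractionate unlabelled samples by SEC and measure the fractions with a sandwich ELISA using your monoclonals. A plate assay with the same monoclonal for capture and detection is faster, but antibodies and Fc fusions usually carry two copies of each epitope, so it is suitable only if monomer gives negligible signal at a hundredfold excess.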